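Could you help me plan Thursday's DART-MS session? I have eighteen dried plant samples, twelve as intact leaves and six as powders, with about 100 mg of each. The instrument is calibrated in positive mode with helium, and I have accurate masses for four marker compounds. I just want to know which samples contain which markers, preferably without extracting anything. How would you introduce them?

The usual first move is to contain the powders and hold the leaves bare in forceps. However, dry leaves can also scorch and shed into the inlet, putting one sample's markers into another's spectrum.

Instead, give every sample its own cone of twice-folded filter paper, which keeps particles in and lets analytes out. Load the tip with 10 mg of leaf or 20 mg of powder, clamp it closed and centre the tip on the gas axis. Try 30 s at 350 °C for leaves or 200 °C for powders, running empty cones beforehand and after strong signals.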